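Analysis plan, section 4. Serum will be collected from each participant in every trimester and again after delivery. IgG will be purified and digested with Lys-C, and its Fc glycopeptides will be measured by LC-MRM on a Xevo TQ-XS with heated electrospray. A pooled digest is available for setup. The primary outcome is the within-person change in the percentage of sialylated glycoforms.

Lowering cone voltage is the customary protection against in-source sialic acid loss, but damage during spraying and drying can persist beneath a flat cone ramp. We will therefore vary desolvation temperature, desolvation gas flow and capillary voltage together in a factorial design, expecting capillary voltage to matter least. Each run will yield F = D/(D + P), where P is the sialylated parent's area and D is the coeluting area lacking one sialic acid, with the native smaller form resolved. We will adopt settings that minimize F with adequate signal. Because evidence is limited to the TQ-S, we will also check cone and offset.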